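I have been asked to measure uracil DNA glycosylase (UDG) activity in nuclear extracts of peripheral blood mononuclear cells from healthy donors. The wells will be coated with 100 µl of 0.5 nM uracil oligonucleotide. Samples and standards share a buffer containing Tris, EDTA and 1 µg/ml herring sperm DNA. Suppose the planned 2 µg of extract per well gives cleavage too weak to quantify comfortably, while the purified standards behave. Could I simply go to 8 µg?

Before I spend four times as much donor material, I should think about when loading more backfires. Crude nuclear extract can block uracil removal from a small amount of surface-bound DNA. With HepG2 extract and no competitor DNA, cleavage is poor at low loads and drops further above roughly 0.5 µg per well, although purified standards look fine. If I were working in a buffer without DNA, I would want to rule that out for these cells first.

But my buffer already has herring sperm DNA at 1 µg/ml, which is the competitor dose that works with this coating. Under those conditions, UDG activity from blood mononuclear cells is proportional to extract up to at least 10 µg per well. Both of my loads fall within that range, so 8 µg should give about four times the activity of 2 µg.

That makes this an ordinary job.

1. I will measure the protein concentration of each extract and work out the volume that holds 8 µg.
2. I will make every reaction up to the same volume, keeping the final buffer composition unchanged, including its DNA concentration.
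3. I will run replicate wells for each donor, with purified UDG standards, enzyme-free blanks and lesion-free substrate on the same plate. The lesion-free wells will show any cutting that has nothing to do with uracil.
4. I will use the usual incubation and detection steps, then correct for background and nonspecific cleavage.
5. I will read each sample against the working range of the standard curve, repeating at a lower load any that exceeds the top standard.
6. I will divide the activity by the protein loaded and report units per microgram.

A weak signal here calls for more enzyme in the well. I will keep the buffer as it is and go to 8 µg.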